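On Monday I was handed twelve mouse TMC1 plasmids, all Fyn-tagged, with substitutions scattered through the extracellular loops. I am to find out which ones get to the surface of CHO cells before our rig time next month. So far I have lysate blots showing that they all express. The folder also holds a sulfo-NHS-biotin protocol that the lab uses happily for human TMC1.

Can I borrow that protocol? It needs exposed extracellular amines, and success with an ortholog doesn't establish that I have any. Tagged human TMC1 and mouse TMC2 label well, yet mouse TMC1 labels weakly despite reaching the surface. Inaccessible lysines are the likely, untested reason. My loop substitutions could therefore change labeling without changing delivery.

I'll model the exact constructs, discounting buried, membrane-adjacent and salt-bridged lysines. To trust biotin, I would need undisturbed exposed lysines and a surface control labeling far above an ER-retained one. With this parent, I should plan on confocal imaging.

That means C-terminal mCherry, cotransfected EGFP-CAAX, both controls, blind selection of sharp-edged cells, and fixed settings and threshold rules. Per cell, I'll divide EGFP intensity in pixels passing both thresholds by all above-threshold EGFP intensity. The controls' scatter will set my sample size. I'll compare means across independent transfections and trust only large gaps.

Then I'll blot plasma membrane fractions against the retained control, normalizing to Na/K-ATPase and checking an ER marker. Anything passing both tests stays, however poorly it biotinylates.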